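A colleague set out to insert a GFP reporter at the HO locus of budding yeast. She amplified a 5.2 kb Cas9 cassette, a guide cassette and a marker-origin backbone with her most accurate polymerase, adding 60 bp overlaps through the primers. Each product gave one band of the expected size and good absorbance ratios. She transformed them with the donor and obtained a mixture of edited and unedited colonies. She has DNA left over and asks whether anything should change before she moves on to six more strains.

Mixed plates like hers arise because selection demands only a marker and an origin, which yeast can circularize without Cas9. That can happen when a long amplicon has incomplete ends. Her checks cannot exclude this, since a missing overlap removes only about 1% of the cassette.

She should dilute each purified fragment and re-amplify it with roughly 20-nucleotide primers matching its outermost bases. Her tailed primers would rebuild the ends and hide the fault. She needs a no-template control and, ideally, a correctly assembled plasmid. If the plasmid amplifies and a fragment does not, she should remake that fragment from its original template with another polymerase, such as PrimeSTAR GXL, and retest. Somewhat lower fidelity is acceptable, provided she sequences plasmids she keeps. If both fail, the assay needs fixing. Passing means only that some molecules are complete.

She can then transform about 50 fmol per plasmid fragment with 500–1000 ng of donor. Support for this explanation is limited and indirect, so she should compare the fraction of colonies edited before and after.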